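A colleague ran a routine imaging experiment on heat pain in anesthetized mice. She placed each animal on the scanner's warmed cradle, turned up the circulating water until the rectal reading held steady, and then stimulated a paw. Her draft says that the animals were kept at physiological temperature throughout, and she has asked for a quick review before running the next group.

That sentence is supported only for the core. When the floor alone makes up the whole body's heat deficit, skin touching it can reach 44–47 °C, enough to excite nociceptors, although the back remains around 35 °C. This might alter the paw response, but that effect is untested. Cradles differ greatly, so she should reproduce her settings and place a fiber-optic probe, calibrated in the magnet, between skin and floor directly over the pipes. If it exceeds about 39 °C, she should bring the enclosure close to core temperature, turn the water down and measure again.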